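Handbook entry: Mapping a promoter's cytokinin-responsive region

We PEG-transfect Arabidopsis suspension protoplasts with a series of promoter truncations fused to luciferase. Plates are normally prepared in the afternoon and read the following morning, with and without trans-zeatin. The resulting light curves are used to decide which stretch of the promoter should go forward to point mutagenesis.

1. Transfect in the morning instead. Overnight background, probably accumulated luciferase, can make responsive fragments look unresponsive.
2. Six hours after washing, split the cells, add 200 µM D-luciferin and read for an hour to confirm matching baselines.
3. Add 1 µM trans-zeatin or mock and keep reading, since responses can peak early.
4. Compare fragments by both the ratio and the difference of treated and mock curve areas, because their backgrounds may differ.

This timing comes from one culture, so first compare 4, 6 and 8 hours with overnight using the full-length promoter.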